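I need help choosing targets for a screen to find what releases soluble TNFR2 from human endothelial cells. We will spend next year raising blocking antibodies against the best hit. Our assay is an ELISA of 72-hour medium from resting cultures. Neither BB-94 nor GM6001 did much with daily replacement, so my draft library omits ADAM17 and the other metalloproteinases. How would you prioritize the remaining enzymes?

The usual first move would be to rank them by expression, but your library may already omit the right target. Constitutive release over days can depend on ADAM17 while responding only weakly to either drug, even at high doses. This is not established for your system, so check before committing a year.

First, make stable knockdowns with two independent ADAM17 shRNAs, plus non-targeting, empty-vector and untransduced controls. Repeat your assay with two isolates and at least three biological replicates, confirming depletion as collection opens and closes. Using TNFR2 per cell, estimate the effect as 1 − (knockdown ÷ non-targeting control).

Meanwhile, compare overexpressed TIMP-3 with TIMP-1, TIMP-2 and empty vector, at doses that do not activate caspase-3. Selective inhibition by TIMP-3 adds support.

Then design the library. If both hairpins reduce release, prioritize ADAM17, remembering that its role could be indirect. Omit it only if thorough depletion leaves release unchanged, with confidence limits excluding a worthwhile reduction. If depletion is poor or the hairpins disagree, resolve that before ordering anything.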